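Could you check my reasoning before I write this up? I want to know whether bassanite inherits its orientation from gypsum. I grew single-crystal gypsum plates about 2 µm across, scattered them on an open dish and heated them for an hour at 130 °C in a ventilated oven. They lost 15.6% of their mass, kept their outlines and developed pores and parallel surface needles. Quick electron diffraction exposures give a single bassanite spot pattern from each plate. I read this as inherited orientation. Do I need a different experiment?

The orientation of bassanite appears to depend on how easily water leaves the parent gypsum. In a crystal a millimetre or two across, water can collect internally even in a ventilated oven, dissolving gypsum and depositing randomly oriented product beneath an aligned surface. Material of that size needs grinding before it is heated.

Your plates were only about 2 µm across and lay uncovered, so their water had a short way out. You can keep your preparation and read the patterns as you have. A porous grain that began as one crystal and still diffracts as one supports inherited orientation.

Finish with the routine checks. Index patterns from several plates and positions, confirming that they belong to bassanite and show no anhydrite or calcium oxide made by the beam. Report conversion as 15.6 divided by the theoretical 15.7, or about 99%, and state your cell settings. Then write up the conclusion for these heating conditions. You would need to index the parent as well only to claim an exact relationship between the lattices.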